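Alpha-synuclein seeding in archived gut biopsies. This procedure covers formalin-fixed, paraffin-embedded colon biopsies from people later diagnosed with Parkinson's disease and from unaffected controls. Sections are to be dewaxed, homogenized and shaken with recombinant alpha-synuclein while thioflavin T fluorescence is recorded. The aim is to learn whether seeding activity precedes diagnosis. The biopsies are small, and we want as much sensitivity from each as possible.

Do not choose the input just because positives amplify there. At least one prion RT-QuIC assay of embedded human brain tolerates 10⁻² to 10⁻³ tissue yet gives reactions in some negatives. Whether our gut assay shares this behaviour has to be tested.

1. Deface each block with a new blade, then collect sections with another new blade. Carry-over must be excluded first, because diluting to hide it could sacrifice weak cases.
2. Recut suspect samples by the same procedure. Any seed picked up during cutting stays in the tube, so a repeat from that tube cannot clear the sample.
3. Run several cleanly cut negatives at 10⁻², 10⁻³ and 10⁻⁴, four wells each, beside a weak positive and unseeded wells. The unseeded wells must stay flat. Concentrated loading remains an option if the negatives are also flat and the positive amplifies.
4. Titrate known positives and dozens of negative gut blocks from 10⁻² to 10⁻⁸. Match their fixation and pretreatment. A handful of negatives can easily miss occasional reactions, and buffer says nothing about tissue.
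5. Select the one dilution that best divides the groups. Examine 10⁻⁴ first, made by diluting 10% homogenate 1:1,000. This starting point is borrowed from brain prion work, where it misses some cases, so let the gut controls decide.
6. Set a provisional rule of at least two rising wells out of four, with mean maximum fluorescence above the negatives' mean plus five standard deviations at the same dilution. This stops one stray well from making a call.
7. When only one well rises, run four more and assess all eight. Recut if it reacts again, since a weak case can average below the threshold.
8. Check signals confined to an unvalidated 10⁻² or 10⁻³ by another method, because their specificity is unknown.
9. Verify the settings on independent positives and dozens of matched negatives, since settings flatter the samples used to choose them. Then run every study biopsy at that dilution and threshold.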